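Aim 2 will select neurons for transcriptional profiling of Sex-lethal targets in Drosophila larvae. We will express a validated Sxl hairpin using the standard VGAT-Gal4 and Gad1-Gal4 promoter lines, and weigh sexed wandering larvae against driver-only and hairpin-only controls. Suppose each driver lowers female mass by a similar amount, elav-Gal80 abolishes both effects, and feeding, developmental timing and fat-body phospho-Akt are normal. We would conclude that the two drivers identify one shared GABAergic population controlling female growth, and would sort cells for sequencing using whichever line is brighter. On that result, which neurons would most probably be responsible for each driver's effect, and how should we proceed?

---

Two drivers named for GABA genes giving the same phenotype does suggest shared cells. Your parental controls handle insertion effects, elav-Gal80 makes a non-neuronal source unlikely, and normal feeding and timing argue against larvae that simply eat less or stop growing early.

But these are promoter fragment lines, which can miss GABAergic neurons and label unrelated ones, each in its own way. Body mass sums many inputs, so knocking down Sxl in two different populations could give similar reductions. Since elav-Gal80 blocks Gal4 in neurons generally, it would abolish both effects in that case too.

Which other neurons could do it? The insulin-producing cells of the brain are the obvious candidates. They control growth, they are neurons and so subject to elav-Gal80, and at about fourteen cells they are easily overlooked in a broad pattern. Normal fat-body phospho-Akt seems to count against them, but it samples one tissue at one time. It could miss an earlier or modest change, and Sxl might alter an output of those cells that never registers there.

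I therefore think there's a substantial risk that one driver acts through GABAergic neurons and the other through stray expression in insulin-producing cells. If pressed, I'd assign Gad1-Gal4 to the former and VGAT-Gal4 to the latter, but that assignment is a guess that your data couldn't establish. Sorting the brighter line could then omit one relevant population or bury it among thousands of irrelevant cells.

Before sequencing, I'd image each driver with a nuclear reporter against Dilp2 and GABA staining, then repeat both knockdowns with Gal80 restricted to the insulin-producing cells. If that removes a driver's effect, profile those cells separately using Dilp2-Gal4. If both effects persist, the GABA-positive cells common to both lines become your best candidates. Write the aim so that this mapping decides what you sort, and leave the shared population as a hypothesis.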